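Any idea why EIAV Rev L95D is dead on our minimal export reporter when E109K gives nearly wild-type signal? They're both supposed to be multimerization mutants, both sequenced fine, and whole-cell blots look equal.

My best bet is that L95D is mislocalized. It disrupts nuclear localization as well as multimerization, so it fails even on short transcripts that tolerate poor multimerization. E109K reaches the nucleus normally and can be fully active on a short reporter. Equal blots show that both proteins accumulate, but say little about folding or location.

I would consider these explanations, in order:

- Too little L95D is in the nucleus. Check by immunofluorescence, and blot soluble and pellet fractions to exclude aggregation. Then fuse an SV40 NLS to its C-terminus, before the stop codon. This should recover activity on a short transcript without restoring multimerization. Localization recovers only partly, so a modest remaining deficit is ambiguous.
- E109K retains some self-association, which may be enough, especially when overexpressed. Titrate both mutants and wild type in threefold steps over a hundredfold range, keeping total DNA constant. If E109K falls behind at low doses, your usual dose is saturating and you should work lower.
- If the NLS restores localization but not activity, L95D may have a folding or RNA binding problem, though it can still bind the response element in lysates. Compare reporter RNA recovery by RNA immunoprecipitation, and try the milder L95A. Lost binding alone would not prove misfolding.

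Do the staining first, with extra wells for the titration, since one transfection then addresses two explanations. Follow with a direct self-interaction test, using split luciferase or co-IP with and without RNase. Also compare wild type, E109K and L95D-NLS on a gag-pol reporter with the full response element, where both mutants should be impaired. Dependence on multimerization tends to increase with transcript length, including retained introns, so your minimal reporter's result applies only to that transcript.

Before cloning anything, check where the E109K designation came from and align that sequence with yours, confirming the starting residue and substitution. EIAV Rev numbering can differ between constructs, and a clean sequencing result only confirms that you made the change you designed.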